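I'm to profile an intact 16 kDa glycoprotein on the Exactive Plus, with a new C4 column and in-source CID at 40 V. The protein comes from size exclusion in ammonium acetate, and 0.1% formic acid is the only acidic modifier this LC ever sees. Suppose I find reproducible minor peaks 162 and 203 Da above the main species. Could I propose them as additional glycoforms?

I'd be reading small heavier peaks as real variants, with only source activation to strip off anything loosely bound. Clinging additives can survive that and pass for new species. With TFA, this instrument can retain about 30% adducts even at 100 V, and it takes the collision cell, at 10 eV, to reach about 3%.

Those adducts need TFA to be present, though, and neither my sample nor my solvents supply any. I'll run the method as written, match the spacings to a hexose and an N-acetylhexosamine, and report proposed compositions, as usual for intact masses.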